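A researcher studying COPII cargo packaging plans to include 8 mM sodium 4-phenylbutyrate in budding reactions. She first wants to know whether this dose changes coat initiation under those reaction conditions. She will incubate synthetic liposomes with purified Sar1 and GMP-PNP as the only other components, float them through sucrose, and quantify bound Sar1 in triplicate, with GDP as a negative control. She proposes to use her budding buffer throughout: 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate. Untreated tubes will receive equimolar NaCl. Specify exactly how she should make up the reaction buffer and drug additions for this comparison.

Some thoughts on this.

I first wonder whether Sar1 will load nucleotide without Sec12. Magnesium slows exchange, which might suggest adding EDTA. However, Sar1 can load GMP-PNP and bind suitable liposomes spontaneously during a warm incubation, and the GDP control will show whether binding is nucleotide dependent. Chelation would also move her away from the conditions she wants to test.

Could the drug disturb the buffer? Phenylbutyrate is a simple monocarboxylate, so it should bind magnesium weakly, and 8 mM adds little to the acetate already present at over 110 mM. Its pKa is near 4.8, so the sodium salt should stay soluble and barely shift 20 mM HEPES at pH 7.2. Equimolar NaCl matches the sodium, ionic strength and approximate osmolarity.

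The phenyl group could let some drug partition into the bilayer and affect insertion of the Sar1 helix. That would be a real effect on initiation, which is what she wants to detect. I would not expect detergent-like dissolution of the liposomes at this concentration. With no other proteins or cytosol present, I see no further interaction that calls for a different recipe.

I am fairly confident that she can go ahead as proposed. She should prepare a twofold buffer containing 40 mM HEPES adjusted to pH 7.2 with KOH, 220 mM potassium acetate and 4 mM magnesium acetate, along with aqueous 200 mM stocks of sodium 4-phenylbutyrate and NaCl. Each 100 microlitre reaction receives 50 microlitres of that buffer and 4 microlitres of either stock, giving 8 mM. Liposomes, Sar1, 0.1 mM GMP-PNP or GDP and water make up the rest, with less concentrate used to allow for any components already in buffer. She should add Sar1 last, incubate at her budding temperature, and float the triplicates through sucrose made in the same buffer at its working strength.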